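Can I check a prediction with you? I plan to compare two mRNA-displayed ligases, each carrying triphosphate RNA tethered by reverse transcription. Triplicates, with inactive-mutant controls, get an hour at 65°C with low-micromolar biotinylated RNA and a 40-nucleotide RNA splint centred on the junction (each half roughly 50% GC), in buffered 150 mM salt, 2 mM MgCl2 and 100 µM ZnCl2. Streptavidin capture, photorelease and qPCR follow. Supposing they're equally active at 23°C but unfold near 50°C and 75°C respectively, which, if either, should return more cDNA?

Let's follow each ligase into the tube, with its substrate and cDNA attached. As we reach 65°C, the one that unfolds near 50°C loses its structure and spends the hour almost entirely inactive. The other is ten degrees below its midpoint, so it stays mostly folded. It needs just one turnover to attach biotin to its own cDNA.

Does it still see an assembled junction? We have two 20-base-pair arms, and each must hold independently. As DNA they would be marginal, but RNA duplexes are more stable. At 50% GC, with this salt and magnesium and micromolar strands, we can roughly estimate melting in the low to upper 70s. To erase the signal, the arms would have to melt well below 65°C. Here, an arm that occasionally lets go has an hour to anneal again.

The RNA also experiences heat and metal ions, so we should expect some nicks. However, with 2 mM magnesium and 100 µM zinc near neutral pH, most of the short junction region should survive. Nicks elsewhere in the mRNA matter little, because we count the cDNA.

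Now we cool the tube for capture. Could the less stable ligase refold and catch up? It would need both efficient refolding and a sizeable stretch of time with substrate and metals, so brief handling should contribute little. We can close that window by preheating before adding the biotinylated RNA and adding excess EDTA before cooling. After that, capture and photorelease simply report a covalent bond already made, whether or not the protein is still folded.

So we should get clearly more cDNA, relative to input, from the ligase that unfolds near 75°C. The one that unfolds near 50°C should sit at or near its inactive-mutant background.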